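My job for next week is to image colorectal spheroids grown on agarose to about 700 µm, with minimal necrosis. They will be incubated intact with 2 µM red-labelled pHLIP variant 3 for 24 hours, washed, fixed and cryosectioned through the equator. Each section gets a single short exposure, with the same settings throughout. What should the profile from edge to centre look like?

Bleaching is the obvious concern, but one short exposure per section should cause very little.

My first sketch is a curve falling inward, yet that only describes delivery, and this probe has a long time in which to be captured. When capture is strong in one place and release is slow, small arrivals there can mount up to more than is found beside the source. Final brightness then depends heavily on where the probe stays.

Here the source is the medium, and capture means insertion into membranes at low extracellular pH. That favours the middle, so my sketch has the ranking backward. If I set the exposure on the rim, I could saturate the core, and I might then dismiss it as an artefact.

I should expect three zones. The outer 50 µm will be moderately bright, apparently from adsorption. A trough follows at roughly 50-100 µm, and then a core much brighter than the rim, probably because inserted peptide is retained throughout the day. Those depths come from one line, so I'll locate my own boundaries.

I'll set the exposure on the core of a spare section and plot background-subtracted intensity in 20 µm bins, so as not to average away the trough. I'll also ask for parallel spheroids with non-inserting K-pHLIP, which should match the rim and leave the core dark.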